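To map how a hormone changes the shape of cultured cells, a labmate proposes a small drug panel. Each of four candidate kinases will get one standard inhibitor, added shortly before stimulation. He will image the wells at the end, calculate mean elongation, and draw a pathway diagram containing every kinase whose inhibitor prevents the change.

The panel needs widening before he runs it. Compounds sold against the same kinase can disagree, so his diagram could change with his choice of supplier's catalog entry. In mature IDG-SW3 cells, for example, elongation caused by parathyroid hormone is stopped by LY294002 and not by wortmannin, although both inhibit PI3K. Whatever his cell type, guarding against this costs only a few wells.

The main revision is to assign each kinase two chemically unrelated inhibitors from the outset. He should list their off-targets at the intended concentrations and look for overlap, since a shared one could produce misleading agreement. He also needs an activity readout for each kinase, such as phosphorylation of a substrate, sampled soon after stimulation and again when he images. Without it, a drug that has worn off looks just like a kinase that doesn't matter.

Where activity lingers or comes back, he should correct the dosing and repeat. Where both drugs suppress activity but only one prevents the shape change, he should suspect an off-target. A kinase goes into the diagram only where both suppress it throughout and both prevent the change.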